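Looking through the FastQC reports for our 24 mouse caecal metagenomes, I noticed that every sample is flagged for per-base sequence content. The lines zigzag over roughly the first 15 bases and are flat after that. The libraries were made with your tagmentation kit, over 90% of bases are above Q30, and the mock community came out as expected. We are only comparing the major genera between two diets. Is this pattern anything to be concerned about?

No, this is the normal signature of tagmentation. The transposase has a slight sequence preference where it inserts, which skews base composition over roughly the first 15 positions. FastQC flags it because it expects random read starts. Your flat lines afterwards, high quality scores and accurate mock all indicate good libraries.

- Keep those first bases, because they are real sequence and cropping them won't change which fragments were sampled.
- Run your usual adapter and quality trimming, using fastp for example, then remove mouse reads and profile.

All 24 samples share the same preparation, so you can go ahead and compare the major genera between diets.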